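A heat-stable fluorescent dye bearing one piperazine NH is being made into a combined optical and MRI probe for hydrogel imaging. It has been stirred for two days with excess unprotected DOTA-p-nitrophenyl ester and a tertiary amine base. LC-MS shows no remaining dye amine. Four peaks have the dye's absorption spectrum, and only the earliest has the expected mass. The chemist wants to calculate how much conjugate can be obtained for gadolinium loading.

The calculation starts with what each peak could contain.

Forming the amide adds DOTA (404.19) and removes water (18.01), a gain of 386.18. Three carboxylic acids remain on the chelator. Esterifying one with p-nitrophenol would add 139.03 minus 18.01, or 121.02. The possible neutral masses are therefore:

M = amine + 386.18 + 121.02n, where n = 0, 1, 2 or 3.

Doubly charged ions will be 60.5 apart. Each added aromatic group should also lengthen retention on C18, so a single successful coupling can give four peaks.

Let their mole fractions be f0 to f3. Immediate purification recovers at most f0. However, the extra groups are heat-labile, whereas the amide is robust, so heating raises the ceiling to f0 + f1 + f2 + f3. Peak areas give only rough fractions, particularly in the UV, where nitrophenyl groups absorb.

This leads to the following procedure.

1. Extract the ions for all four masses. If the adducts are absent, skip heating.
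2. If they are present, stir the reaction at 70 °C for 3 hours. Do so before evaporating or acidifying, because removing base should slow cleavage. Try an aliquot first if the dye's tolerance of warm base is uncertain.
3. Analyze a cooled sample. The later peaks should vanish as the first grows. Ignore free p-nitrophenol, which excess reagent also releases.
4. If adducts remain, keep heating and check hourly, stopping at any degradation. Adding a little water to a very dry mixture is plausible but untested, so try it on an aliquot.
5. Cool, evaporate and purify on C18 in water/acetonitrile with 0.1% TFA, locating p-nitrophenol at 317 nm.
6. Freeze-dry fractions that are at least 95% pure and free of adducts and metal complexes.

The ester assignment is presumed, and the heating conditions are not optimized. Your chromatograms before and after heating will show the actual gain.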